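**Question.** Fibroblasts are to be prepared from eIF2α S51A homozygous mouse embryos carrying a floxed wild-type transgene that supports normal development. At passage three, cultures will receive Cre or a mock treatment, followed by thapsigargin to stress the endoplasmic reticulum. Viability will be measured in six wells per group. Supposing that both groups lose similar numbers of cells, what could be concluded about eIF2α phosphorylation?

**Model answer.** The comparison relies on a repair that was certified in one setting and is being used in a harsher one. Differences in capacity often stay invisible until something draws on that capacity. Overactive variants of the growth receptor ERBB4 can resemble wild type in a brief assay yet stand out after a week without epidermal growth factor, possibly because deprivation favours cells that rely on the receptor.

Embryonic development is the lenient test here, and thapsigargin the exacting one. If the mock-treated cells also signal inadequately, similar losses could be wrongly taken to show that phosphorylation is dispensable.

For fibroblasts this is a suspicion, but healthy mice rescued in this way can die under normally sublethal endoplasmic reticulum stress. Their livers can hold nine times the usual eIF2α mRNA with only 1.4 times the protein, so wild-type protein is probably limiting.

One may conclude only that deletion adds little detectable harm in cells that may already have partial loss of function. Repeat with fibroblasts from heterozygous carrier littermates, with and without Cre. Compare total eIF2α protein, induced phosphorylation, CHOP induction and survival throughout the exposure. Accept rescued homozygous cells as controls only if their stress responses match those of the heterozygous cells.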